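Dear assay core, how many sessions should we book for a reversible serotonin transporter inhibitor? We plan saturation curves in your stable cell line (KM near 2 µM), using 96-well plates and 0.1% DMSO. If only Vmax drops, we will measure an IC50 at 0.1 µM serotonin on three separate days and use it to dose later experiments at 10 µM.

Your schedule carries a potency from a nearly idle protein over to one working near capacity. Turnover changes the time spent in each conformation, and with it the strength of any inhibitor that prefers one.

At 10 µM serotonin, transporters queue facing inward, awaiting their slow return. An inward-preferring compound could have an IC50 about threefold lower there, so your doses would block more than intended. The accompanying fall in KM is easily lost in fitting error.

Seeing only Vmax drop therefore won't show that one IC50 serves throughout. Book one saturation session and three inhibition sessions, but allow room in each of the three for parallel, full curves at 0.1, 2 and 10 µM serotonin. We will keep uptake linear, match preincubations, and report the low-to-high IC50 ratio with its confidence interval. Choose your doses from the 10 µM curve.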